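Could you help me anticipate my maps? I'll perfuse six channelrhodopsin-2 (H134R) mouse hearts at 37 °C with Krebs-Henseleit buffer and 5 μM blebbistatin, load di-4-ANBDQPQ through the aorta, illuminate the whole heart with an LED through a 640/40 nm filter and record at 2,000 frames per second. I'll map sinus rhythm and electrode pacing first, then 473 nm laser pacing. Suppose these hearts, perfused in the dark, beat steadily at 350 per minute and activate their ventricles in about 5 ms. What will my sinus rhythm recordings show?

Your recordings should show normal sinus rhythm at about 350 beats per minute, with ventricular activation complete in about 5 ms, just as in the dark.

The thing to consider is whether the imaging light could open the channel and depolarize the tissue. Your filter passes roughly 620 to 660 nm, while channelrhodopsin-2 H134R responds best near 470 nm and has negligible sensitivity in that red band. Even continuous illumination of the whole heart should produce no meaningful photocurrent, which is why this dye pairs well with it.

Expect one optical action potential about every 171 ms, with little motion artefact thanks to blebbistatin. With red excitation, depolarization appears as a fall in fluorescence, so the traces are usually inverted for display. At 0.5 ms per frame, ventricular activation will span about ten frames. The maps should typically show early epicardial breakthrough near the apex or on the free walls, followed by rapid spread toward the base, giving you a sound baseline for the slower spread from a paced point.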